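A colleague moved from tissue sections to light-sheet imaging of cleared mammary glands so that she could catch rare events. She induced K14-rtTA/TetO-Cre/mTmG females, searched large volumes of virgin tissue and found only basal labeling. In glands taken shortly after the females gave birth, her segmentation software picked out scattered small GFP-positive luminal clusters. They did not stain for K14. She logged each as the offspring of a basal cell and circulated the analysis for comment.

The imaging shows convincingly that the cells are luminal, but their likeliest source is driver leak. K14-rtTA/TetO-Cre can become active in luminal cells during pregnancy in the absence of doxycycline. Searching virgin tissue more thoroughly cannot detect an event that has yet to happen. Nor does the K14 stain help, since a brief burst of Cre leaves GFP on long after the promoter falls silent.

The essential addition is a group of mothers with every transgene and no doxycycline exposure, collected at the same parity and postpartum day. She should clear and segment their glands with unchanged settings, then calculate luminal clusters per epithelial volume for each animal, along with cluster sizes and the labeled luminal fraction. Support for this leak is limited and its mechanism is unknown, so these animals must supply the rate.

Only the induced mean minus the never-induced mean can be credited to induction. Even a positive difference might come from rare luminal cells marked during the pulse. For now, her log should describe the clusters as probable doxycycline-independent labeling.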